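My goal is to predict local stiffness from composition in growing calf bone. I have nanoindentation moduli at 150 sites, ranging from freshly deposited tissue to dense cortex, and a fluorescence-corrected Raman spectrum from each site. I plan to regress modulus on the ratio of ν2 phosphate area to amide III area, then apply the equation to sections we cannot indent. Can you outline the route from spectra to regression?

In bone spectra, ν2 phosphate overlaps a matrix shoulder centred near 393 cm⁻¹. A straight integral therefore credits your freshest tissue with mineral it lacks, and your equation inherits that error. A baseline resting on the shoulder errs the other way by removing phosphate.

Build the predictor first. Take off any leftover background using points around 370–378 and 495–505 cm⁻¹. Across 375–500 cm⁻¹, fit your averaged spectrum with one organic Gaussian bounded at 388–397 cm⁻¹ and four phosphate Gaussians initialised at 420, 430, 450 and 460 cm⁻¹. Forbid negative heights, and stop the phosphate curves from broadening into the shoulder. Carry those positions and widths, tightly constrained, to all 150 sites.

Leave the organic curve out, total the other four areas (1.0645 × height × full width at half maximum), and divide by amide III. Run the regression once the totals withstand new starting guesses, the 380–410 cm⁻¹ residuals look like noise, and the excluded area rises with amide III.

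The ratio is not calibrated to true mineral content, so process future sections identically and test predictions on indented sections withheld from the regression.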